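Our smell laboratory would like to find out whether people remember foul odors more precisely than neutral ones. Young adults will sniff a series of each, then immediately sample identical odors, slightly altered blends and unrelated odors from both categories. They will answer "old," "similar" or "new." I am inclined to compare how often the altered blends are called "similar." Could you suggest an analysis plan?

Score the answers in two ways. With scenes, young adults tested immediately do better on emotional pictures when "similar" answers to lookalikes are scored, but better on neutral pictures when "new" answers are scored. That reversal isn't established for odors. If it carries over, your chosen button would decide your conclusion, and checking costs nothing because you already collect three responses.

For each person and odor category, calculate these differences:

1. Take the proportion of altered blends called "similar" minus the proportion of unrelated odors called "similar."
2. Take the proportion of altered blends called "new" minus the proportion of identical odors called "new."

Report both, together with all response proportions and recognition, which is the "old" rate for identical odors minus that for unrelated ones.

If both favor the same category, proceed with that finding. If they point opposite ways, write that the result depends on scoring. Then, before declaring either category more precisely remembered, try having fresh volunteers choose between each studied odor and its own altered blend.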